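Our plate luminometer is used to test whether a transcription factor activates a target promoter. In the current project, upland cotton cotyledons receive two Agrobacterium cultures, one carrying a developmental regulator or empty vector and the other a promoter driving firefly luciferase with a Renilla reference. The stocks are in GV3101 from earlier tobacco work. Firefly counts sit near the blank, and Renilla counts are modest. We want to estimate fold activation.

The telling detail is that a strain chosen for tobacco is being used in cotton, and both channels are low. Dividing by Renilla corrects uneven delivery, but cannot recover a firefly signal lost in noise.

1. Transfer all effectors, reporters and controls into LBA4404. This matters most, as cotton cotyledons can give about ten times the expression obtained with GV3101 and four times that with EHA105. These are tentative figures based on GUS, so check the improvement using Renilla.

2. Choose EHA105 with 0.01% Tween 20 instead if the target is stress regulated. LBA4404 triggers more wound-responsive transcription, which could raise the baseline and conceal activation.

3. Prepare suspensions at a total OD600 of 0.8–1.0 in half-strength MS (pH 5.8), 3% sucrose and 165 µM acetosyringone. Fix the mixing ratio so that doses are comparable.

4. Degas briefly, add 0.01% Tween 20, and treat every seedling alike. Hold Silwet L-77 (0.03–0.05%) in reserve, because its extra signal brings extra stress. The recipe was developed for EHA105 and needs checking with LBA4404.

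5. Pilot the intact promoter and the dimmest combination at three, four and five days. Take the day with the best margin over background and healthy tissue, since fold activation needs a measurable denominator.

6. Read at least three separate seedlings per combination, averaging discs from one cotyledon. Use intron-containing reporters to exclude bacterial light. Subtract same-strain promoterless firefly counts, divide by background-corrected Renilla, and then divide the effector ratio by the empty-vector ratio.

7. Quantify wound induction by qRT-PCR as 2^(−ΔΔCt). Here ΔCt is the GhWRKY40 Ct minus the GhUBQ7 Ct, and ΔΔCt is the inoculated value minus the untreated value. Repeat any result that depends on W-boxes under milder conditions, because infection may contribute.

8. Compare all three strains for signal and wound response before changing host or tissue, because their order can change.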